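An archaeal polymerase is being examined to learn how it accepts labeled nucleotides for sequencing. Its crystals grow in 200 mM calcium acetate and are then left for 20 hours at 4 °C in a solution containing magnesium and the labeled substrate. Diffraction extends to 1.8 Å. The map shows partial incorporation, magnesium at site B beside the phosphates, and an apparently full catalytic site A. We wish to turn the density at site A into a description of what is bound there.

Each copy of site A starts in calcium and may or may not exchange before freezing. Roughly three quarters can remain unexchanged after such a soak. Site B can turn over separately, and product accumulates over all 20 hours, so neither measures this fraction.

Call the calcium fraction f. Diffraction averages 18-electron calcium with 10-electron magnesium, so a full site scatters like 18f + 10(1 − f) = 10 + 8f electrons. At f = 0.75, magnesium alone leaves six unexplained.

Now refine calcium alone, with its B-factor near those of its ligands. Its occupancy p satisfies 18p ≈ 10 + 8f, giving f ≈ (18p − 10)/8. Thus p = 0.89 implies about 75% calcium, while 0.56 implies essentially none.

For the final model, start calcium and magnesium at 0.7 and 0.3, cap their sum at one, and refine them independently of site B and product. That starting point is thinly supported and may not suit this enzyme. Try other starts, and look for an anomalous peak and oxygen distances above magnesium's 2.1 Å before reporting an approximate fraction.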